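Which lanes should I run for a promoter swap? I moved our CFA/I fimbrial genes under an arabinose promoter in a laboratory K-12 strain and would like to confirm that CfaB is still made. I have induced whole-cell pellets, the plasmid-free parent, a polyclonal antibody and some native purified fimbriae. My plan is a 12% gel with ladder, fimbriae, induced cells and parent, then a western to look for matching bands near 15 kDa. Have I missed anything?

Add one lane now, containing purified fimbriae mixed into parent lysate. That is the band your induced sample should match.

CfaB can migrate more slowly when surrounded by lysate. With your current layout, a perfectly good product could sit above the standard, and you might blame an uncleaved signal peptide.

Grow the parent with arabinose too, and load the same cell equivalents throughout. Split its lysate and add fimbriae to one half before the sample buffer, aiming for roughly your induced band's intensity. Run fimbriae alone, parent plus fimbriae, induced cells and parent alone in adjacent wells. The first two reveal any shift. Expression is confirmed if the middle two align and the last lacks the band.

If you remain unsure, put fimbriae into the induced lysate. A single heavier band points to the lysate, while two persistent bands suggest that the proteins really differ.

Evidence for this slowing comes from a single laboratory's setup, so repeat the gel to learn how large it is in yours.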